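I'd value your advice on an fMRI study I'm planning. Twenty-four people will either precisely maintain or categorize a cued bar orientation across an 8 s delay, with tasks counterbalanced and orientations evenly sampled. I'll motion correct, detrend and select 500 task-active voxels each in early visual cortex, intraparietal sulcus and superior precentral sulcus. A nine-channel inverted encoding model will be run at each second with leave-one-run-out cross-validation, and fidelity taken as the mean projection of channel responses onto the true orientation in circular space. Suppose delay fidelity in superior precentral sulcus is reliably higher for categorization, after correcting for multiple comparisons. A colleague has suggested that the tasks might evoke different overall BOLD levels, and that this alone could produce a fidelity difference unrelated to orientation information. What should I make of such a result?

Let's start by drawing what an overall BOLD difference does to the model. Suppose categorization adds some activity to each voxel, regardless of orientation. When we invert the model, that pattern becomes a distortion across the nine channels, and it may well be lopsided. But it is the same distortion whichever orientation was shown. We then project onto each trial's true orientation, and because those orientations are evenly spread around the circular space, the positive and negative contributions cancel. For an offset to create fidelity, it would have to covary with orientation, through substantially uneven sampling, for example. Your design prevents that, and holding out whole runs keeps the model from scoring its own fitted noise.

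Now let's suppose the task multiplies the response instead. That could raise fidelity, since the projection depends on amplitude, and lower noise could also improve recovery. But gain only helps if there is an orientation-dependent pattern to amplify. We would then have a stronger orientation signal, which is a real finding, although fidelity alone cannot tell us whether it comes from greater amplitude or sharper tuning. Choosing voxels for task activity does not supply orientation structure either.

So we should take the result as evidence that the delay activity in superior precentral sulcus carries a stronger orientation-related signal during categorization than during precise maintenance. A difference in overall BOLD level alone would not explain it. To show your colleague, we can plot mean BOLD beside fidelity and shuffle orientation labels within each task and run, which preserves any level difference and should leave the fidelity difference centred on zero. We would describe the effect as higher reconstruction fidelity, without claiming that individual neurons are more sharply tuned.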